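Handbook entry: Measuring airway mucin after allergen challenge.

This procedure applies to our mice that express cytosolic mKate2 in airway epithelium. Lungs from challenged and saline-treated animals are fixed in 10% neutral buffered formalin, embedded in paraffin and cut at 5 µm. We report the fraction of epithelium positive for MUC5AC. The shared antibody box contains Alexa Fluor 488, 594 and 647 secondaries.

Using the 594 secondary can overstate mucin severalfold by counting reporter cells as stain. Native mKate2 can outlast fixation, embedding and dewaxing, and both labels pass Texas Red filters. How much brightness remains has not been measured, so inspect your own blocks.

1. Image a dewaxed, rehydrated, DAPI-only reporter section in all planned channels before selecting a secondary. This reveals which are already occupied.
2. Photograph reporter-negative lung with identical challenge, processing, exposure and display, because inflammation can alter autofluorescence. Additional filled epithelial cells in the reporter lung indicate mKate2.
3. Detect MUC5AC with Alexa Fluor 647, exciting near 640 nm, where mKate2 absorbs weakly. The 488 secondary also works if green background is manageable.
4. Set the threshold from these controls and require almost zero area on the reporter-only slide, to exclude bleed-through. Confirm antibody specificity in reporter-negative lung.
5. Replace existing 594 slides with fresh sections, since masking reporter cells can also discard mucin.
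6. Keep the DAPI-only image, because it locates expressing cells for comparison with an adjacent periodic acid-Schiff section.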